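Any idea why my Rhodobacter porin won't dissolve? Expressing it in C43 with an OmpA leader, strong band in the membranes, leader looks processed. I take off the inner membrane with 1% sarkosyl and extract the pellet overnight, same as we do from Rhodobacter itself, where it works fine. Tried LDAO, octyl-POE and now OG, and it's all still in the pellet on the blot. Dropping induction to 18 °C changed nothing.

Suspect the sarkosyl first. It can leave a porin made in E. coli insoluble, even when the same method works in the native host. This isn't universal, so test it: extract total membranes overnight, with and without the wash, in 1% Zwittergent 3-14 or 5% Elugent, and blot all supernatants and pellets. If skipping it works, let chromatography remove the inner membrane proteins. Zwittergent can inactivate TEV, so test any tag cleavage.

If it stays insoluble, it may be misfolded aggregate. Leader cleavage shows export, but doesn't show insertion. Run unheated and boiled samples beside native Rhodobacter porin.

1. If yours runs only as denatured monomer while the native shifts, aggregation is likely, especially if 8 M urea dissolves it. I'd express it without the leader, dissolve the washed inclusion bodies in 8 M urea and dilute 20-fold into 0.5 to 1% LDAO, then isolate trimers by gel filtration. You can trial this on your current pellet. Much weaker induction might also help, but is less promising.
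2. If it shows native trimer, it's probably held by peptidoglycan. Digest with lysozyme, then extract at 37 °C with 1% LDAO and 0.5 M NaCl.

If refolding fails, fall back on expression in Rhodobacter.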